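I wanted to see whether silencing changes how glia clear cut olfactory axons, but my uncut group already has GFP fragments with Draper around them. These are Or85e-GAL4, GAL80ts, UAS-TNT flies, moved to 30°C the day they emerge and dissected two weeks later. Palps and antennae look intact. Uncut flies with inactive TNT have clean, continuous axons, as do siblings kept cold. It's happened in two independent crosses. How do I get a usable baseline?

Start with older flies and make the induction cooler and shorter. Most likely, active TNT is itself making these axons degenerate, and glia are already clearing them. Young adults are especially vulnerable, and two weeks at 30°C gives them a large dose. Assuming your inactive TNT flies were also warmed, heat and age alone don't explain it, and intact palps can still contain dying neurons.

I'd look for a window where output is blocked but the axons are healthy:

- Raise flies at 17°C and keep adults there for about eight days, so they tolerate the toxin better.
- Shift to 27.5°C, which produces less toxin, aiming for about four days. These starting values may not eliminate damage with your driver, so dissect uncut flies at 0, 2, 3, 5 and 7 days, with about ten brains each for active and inactive TNT. Score continuity, fragments and Draper blind. If damage appears early, go older or cooler.
- Count palp cell bodies in the same flies to distinguish axon damage from neuron loss.
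- Confirm early expression with anti-TNT staining and verify the block by recording projection neuron odor responses, since milder induction could leave some transmission. Palp recordings won't test it, since TNT leaves spiking intact.

The clean window must cover both induction and clearance. If output is blocked by day two and uncut axons stay clean through day five, for example, remove the palps on day two and sample one and three days later. Include uncut flies at every endpoint, and normalize remaining GFP to uncut flies of the same genotype and day, since GFP may still be accumulating. Subtracting your current background wouldn't work, because those glia are already engaged.

If there's no clean window, try UAS-shibire-ts, warming only from around the time of injury, with the same uncut checks. Kir2.1 is useful if your question concerns spiking, but chronic expression may also compromise axons. Either would help show whether the damage is specific to TNT.

Since severed axons lose their sensory input anyway, your manipulation mostly tests release before the cut and any residual release afterward, so a brief block may be all you need.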